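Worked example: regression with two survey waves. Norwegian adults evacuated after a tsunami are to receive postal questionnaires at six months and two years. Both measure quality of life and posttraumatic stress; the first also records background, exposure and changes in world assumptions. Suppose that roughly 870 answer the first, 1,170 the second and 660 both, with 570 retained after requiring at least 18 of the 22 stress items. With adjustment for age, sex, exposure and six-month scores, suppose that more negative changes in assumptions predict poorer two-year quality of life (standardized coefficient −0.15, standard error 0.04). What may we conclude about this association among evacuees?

The coefficient has a 95% confidence interval of roughly −0.23 to −0.07. It comes from 570 people, about two thirds of the first-wave respondents, so the first question is how they differ from the evacuees they represent.

Those retained may well differ in exposure, distress or quality of life. Such differences bias averages and prevalences readily, but slopes less readily. Selection related to age, sex, exposure or six-month scores is largely handled by including those variables in the model. To create this association, participation would have to depend on two-year quality of life beyond those predictors, and do so differently according to changes in assumptions. For example, people with negative changes who nevertheless recovered would have to drop out disproportionately. Some of this is possible, but erasing a coefficient of −0.15 would take a substantial pattern, and nothing given suggests one.

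A second question is whether adjustment really makes people comparable at six months. Questionnaire scores are imperfect, so negative assumptions may partly stand in for baseline distress that the scores missed. As a rough illustration, a reliability of 0.85, a baseline correlation of −0.4 and a stability coefficient of 0.6 would leave a spurious coefficient near −0.04. That could inflate the estimate but is unlikely to explain it entirely. It also matters more for a causal claim than for prediction beyond the measured scores.

The reasonable conclusion is that more negative changes in world assumptions at six months modestly predict poorer quality of life at two years, beyond age, sex, exposure and six-month scores. One standard deviation more negative change corresponds to about 0.15 standard deviations lower quality of life. The direction probably holds among these evacuees generally, although the size is best established for respondents. The result does not show that altering those assumptions would improve quality of life.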